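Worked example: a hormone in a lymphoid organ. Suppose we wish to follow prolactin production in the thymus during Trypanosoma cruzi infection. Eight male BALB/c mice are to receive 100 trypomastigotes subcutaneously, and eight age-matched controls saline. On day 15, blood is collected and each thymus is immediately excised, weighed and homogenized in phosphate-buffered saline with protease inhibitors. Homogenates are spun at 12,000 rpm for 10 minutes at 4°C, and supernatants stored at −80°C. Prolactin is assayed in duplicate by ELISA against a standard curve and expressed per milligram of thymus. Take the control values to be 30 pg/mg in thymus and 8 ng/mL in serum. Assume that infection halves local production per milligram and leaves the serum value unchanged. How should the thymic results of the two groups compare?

The ELISA sees prolactin wherever it was made, so I wonder how much pituitary hormone an unperfused thymus carries. Serum at 8 ng/mL contains 8 pg/µL, and a milligram of tissue occupies about a microlitre. A few percent of trapped blood contributes roughly 0.2 pg/mg. Even allowing 20% of the tissue to be extracellular fluid at serum concentration, I get only 1.6 pg/mg. If the thymus made none, I'd expect roughly 1 to 2 pg/mg, plus a little bound to receptors, far below 30. Circulating hormone is therefore unlikely to hide the change.

I also expect infection to shrink the thymus, which could concentrate the surviving producer cells and raise the fluid fraction. But the assumed halving is already per milligram, and even doubling my generous fluid allowance adds only another 1.6 pg/mg. Shrinkage would make the fall per whole organ larger without undoing this comparison.

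Taking tissue content to track production, I expect infected thymuses to read about 15 to 17 pg/mg against 30 in controls, so the roughly twofold reduction should come through.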